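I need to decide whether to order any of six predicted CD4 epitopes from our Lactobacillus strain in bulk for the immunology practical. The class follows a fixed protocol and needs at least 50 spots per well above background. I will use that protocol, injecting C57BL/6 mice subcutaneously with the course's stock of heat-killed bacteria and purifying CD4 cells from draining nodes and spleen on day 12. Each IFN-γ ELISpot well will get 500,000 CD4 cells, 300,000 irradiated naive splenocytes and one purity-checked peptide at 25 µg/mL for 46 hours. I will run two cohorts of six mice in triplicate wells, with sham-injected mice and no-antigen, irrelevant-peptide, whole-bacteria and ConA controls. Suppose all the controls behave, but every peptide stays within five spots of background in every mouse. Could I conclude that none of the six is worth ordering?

Fifty spots from 500,000 CD4 cells means one responding cell in 10,000, while five spots means one in 100,000. My supposed result would therefore miss the class requirement at least tenfold. With a low background, counting noise across triplicate wells amounts to a few spots, which cannot conceal a gap of 45.

Could the wells fail to reveal cells that are there? For a typical 15-residue peptide, 25 µg/mL is about 15 µM, comfortably above what most CD4 epitopes need for recall. Some peptide will degrade over 46 hours, but loading and activation begin within hours, and the purity checks make a bad synthesis unlikely. Purified CD4 cells need presenting cells, which the 300,000 splenocytes supply. ConA would show that the cells can secrete and the plate can detect it, while a whole-bacteria response above that of sham mice would show that priming and presentation both worked.

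An unlucky set of animals is also a poor explanation. C57BL/6 mice share the same class II molecule, and two cohorts guard against one bad injection day. If a peptide worked in even half of mice, the chance of twelve independent misses would be about one in 4,000, and a practical needs something more dependable than half.

The peptides might still be real epitopes. Their source proteins could be scarce in the heat-killed stock, other epitopes could dominate, or the responding cells could make a different cytokine. An adjuvant or a boost might uncover a response. But the students will use this stock, this schedule and this readout, so any of those explanations would leave their wells just as empty as mine. Pursuing them would cost more mice without changing the purchase.

I will run the test as designed, and if it comes out this way I can conclude with high confidence that none of the six is worth ordering. I will record that they gave no usable response under the course protocol.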